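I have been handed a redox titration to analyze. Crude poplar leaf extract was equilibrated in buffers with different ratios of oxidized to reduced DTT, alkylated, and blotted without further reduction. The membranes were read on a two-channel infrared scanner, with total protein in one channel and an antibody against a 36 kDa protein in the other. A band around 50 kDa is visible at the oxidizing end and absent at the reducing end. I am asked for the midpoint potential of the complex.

I could fit a Nernst curve straight away, but whose curve would it be? This is whole leaf extract, so the Rubisco large subunit sits at 50–55 kDa, and nonspecific signal there can be stronger when the sample is not reduced. Background might therefore change along the series and pass for a titration. A better scanner does not make the antibody more specific. I should assume Rubisco until I have reason not to.

I already have the protein channel, so I will merge the images and see whether the band follows Rubisco's position and contour. Next I will check whether the 36 kDa signal falls as the upper one rises. If it stays flat, I lean further toward background.

The test I really need is knockout extract in the most oxidizing buffer. If no knockout exists, I will request Rubisco-depleted extract and preimmune and secondary-only blots under that same condition. Support for this effect is sparse, and I cannot assume it extends to our detection system. I will fit a midpoint only if the band demonstrably contains our protein.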